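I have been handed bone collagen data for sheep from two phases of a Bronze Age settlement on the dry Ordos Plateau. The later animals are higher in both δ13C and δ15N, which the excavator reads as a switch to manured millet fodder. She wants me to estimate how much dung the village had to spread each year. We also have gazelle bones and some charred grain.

Any tonnage depends on how much of the nitrogen rise belongs to manure. Wild C4 herbs can exceed neighbouring C3 herbs in δ15N by roughly 1–5‰, depending on species, so different grazing could lift both isotopes.

I need that offset, D, from plants sharing unmanured ground, weighted by what sheep eat. Meanwhile I'll use 2.3‰, a working value for semi-arid northern China. I'll estimate each phase's C4 fraction, f, from δ13C, switching to nitrogen shares if the forages differ in nitrogen content. Then I'll subtract D × (f_late − f_early) from the δ15N rise, carrying the errors in D, diet and means. Fifty percentage points more C4 would add about 1.2‰ with no dung spread.

Evidence for the offset is mixed, so I'll rerun with 1–5‰, zero and negative values, and check the gazelles' slope of δ15N against f.

If the residual is indistinguishable from zero, wild forage suffices and I cannot justify a tonnage, although millet feeding remains possible. If it is clearly positive, I'll check the grain and consider aridity, dunged pasture and physiology first.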